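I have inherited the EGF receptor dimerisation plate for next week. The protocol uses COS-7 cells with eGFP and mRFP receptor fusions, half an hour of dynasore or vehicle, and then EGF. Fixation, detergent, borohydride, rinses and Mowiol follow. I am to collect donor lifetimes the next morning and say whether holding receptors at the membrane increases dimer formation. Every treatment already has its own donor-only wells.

My first job is to find out how much light dynasore contributes. It is broadly fluorescent and can survive this entire protocol, ending up throughout the Mowiol. It could cut the apparent lifetime by more than half, whereas I expect dimers to remove about a tenth. The matched wells won't rescue me, since drug light counts for more in dimmer cells.

Evidence across protocols is thin, so I'll pilot ours with cell-free, untransfected and donor-only wells, each with drug or vehicle. The morning after mounting, I'll inspect raw green and red images, especially between cells.

I'll estimate f as drug-added counts in untransfected cells over total counts in expressing cells. The predicted lifetime is about (1 − f)τcell + fτdrug, with τdrug from the blank. Unless the shift is far below the roughly 0.2 ns I'm seeking, I'll use dynamin knockdown.

For the real plate, I'll put donor-only references in each row and confirm that uptake stops. I'll also check acceptor anisotropy with polarised donor excitation. It should fall along with lifetime, and a rise would point to dye.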